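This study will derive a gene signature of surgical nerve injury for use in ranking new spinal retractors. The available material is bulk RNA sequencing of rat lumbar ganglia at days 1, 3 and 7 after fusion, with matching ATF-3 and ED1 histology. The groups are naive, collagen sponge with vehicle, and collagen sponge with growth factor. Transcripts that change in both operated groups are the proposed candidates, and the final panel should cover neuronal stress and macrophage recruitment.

Both operated groups carry a collagen sponge, so their shared transcripts may reflect the implant. Even with vehicle only, it can alter expression and attract macrophages in ganglia it probably does not contact. A panel built on that response could misrank retractors. Accompanying ATF-3 induction will not qualify a macrophage gene as surgical, because the operation alone can produce comparable ATF-3 with less infiltration.

1. We will run an exposure-matched, implant-free group concurrently with new animals from the existing groups.

2. At each time, we will estimate implant-free minus naive (surgery), vehicle minus implant-free (implant), and growth factor minus vehicle (drug).

3. Candidates will come from the surgery contrast. Those with a sizable implant contrast will be flagged.

4. Recruitment will be verified by day 7 ED1-positive cells per area in ganglion and spinal nerve, since bulk CD68 can miss differences in counts.

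Prior evidence is sparse, so we will estimate the implant contribution for our own sponge. If new animals are unavailable, the panel will be labeled a combined response to surgery and implantation.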